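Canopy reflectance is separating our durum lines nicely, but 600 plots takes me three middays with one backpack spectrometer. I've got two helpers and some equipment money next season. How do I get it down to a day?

I'd keep the one spectrometer and scan while walking, with a crew of three. At 18 seconds per plot, 600 plots take three hours, leaving an hour for references and battery changes within two hours either side of solar noon.

1. Give everyone one job. One person scans, one runs the computer and checks plot numbers, and one goes ahead to level the white panel on a tripod. Preload plot names in serpentine order.

2. Replace separate spot readings with one pass. Average spectra over three to five seconds, avoiding plot ends. A 25° view from 1 m above the canopy covers a strip about 45 cm wide.

3. Warm up the instrument beforehand, then take white and dark references every 10 to 15 minutes under clear sky. Finish each replicate before starting the next, and log times so you can correct for drift.

4. Spend first on spare batteries, a remote trigger and a boom or light cart that holds the height steady.

5. Rehearse on 60 plots, scanning them twice by each method. If walking gives similar repeatability and line rankings at under 20 seconds per plot, you're set.

If you can't get below about 25 seconds, buy a second spectrometer. A compact unit reaching 1100 nm covers the usual greenness and 970 nm water indices. Even within one model, different mirrors or gratings can offset those water indices despite white referencing, so give each instrument whole replicates. Before pooling absolute values, scan 20 to 30 plots ranging from wet to dry with both simultaneously, and correct any offset to one scale. If your time mostly goes on re-referencing in changing light, choose a dual-channel system that records incoming sunlight simultaneously.

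A multispectral drone is the better purchase if NDVI or red edge indices are what separate your lines. It will cover the trial in about 20 minutes at 30 to 40 m with 80% overlap, though you'll need flight authorization and a few hours for processing. Check your best indices before buying, since standard cameras miss the 970 nm band.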